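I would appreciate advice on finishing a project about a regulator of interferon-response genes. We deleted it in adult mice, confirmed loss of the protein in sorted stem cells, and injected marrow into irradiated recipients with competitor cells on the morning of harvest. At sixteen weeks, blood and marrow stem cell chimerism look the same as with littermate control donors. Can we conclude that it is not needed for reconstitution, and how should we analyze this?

Yes, provided the estimate is precise enough. Interferon-linked requirements can be hidden when stem cells are grown in albumin-containing medium, where differentiation and inflammatory cytokines increase, and such results need repeating in polyvinyl alcohol medium. Your cells went straight from donor to recipient, so no culture medium could have masked anything. Compare chimerism between genotypes as usual, by lineage, with donors as the independent units. If the confidence intervals exclude a meaningful deficit, report the gene as dispensable for primary reconstitution.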